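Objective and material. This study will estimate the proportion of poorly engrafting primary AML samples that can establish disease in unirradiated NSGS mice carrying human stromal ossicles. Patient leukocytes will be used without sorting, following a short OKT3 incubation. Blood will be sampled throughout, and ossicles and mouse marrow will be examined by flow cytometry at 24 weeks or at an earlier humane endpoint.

The primary estimate will come from mice injected intravenously with 0.4–1.0 million cells, pretreated with 1 µg OKT3 per million. Direct ossicle or bone delivery allows T-cell expansion in this host for about one such sample in two, for reasons still undetermined. The resulting graft-versus-host disease can remove animals before leukemia develops, making viable samples look like failures.

Two outcomes will be recorded independently. AML engraftment requires at least 1% human CD45+ cells expressing CD33, CD34 or CD14, whereas T-cell expansion requires at least 1% human CD45+CD3+ cells. Ossicles and mouse marrow will be reported separately. Negative blood will not count as failure, since weak grafts are largely confined to ossicles.

Route effects are inconsistent between laboratories, with some favoring ossicle injection for speed. As an internal check, one T-cell-rich preparation will be divided between routes, with five mice per arm, blood CD3 measured every three weeks, and ossicle engraftment compared at harvest. This comparison will be reported on its own, and all remaining samples will be given intravenously.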